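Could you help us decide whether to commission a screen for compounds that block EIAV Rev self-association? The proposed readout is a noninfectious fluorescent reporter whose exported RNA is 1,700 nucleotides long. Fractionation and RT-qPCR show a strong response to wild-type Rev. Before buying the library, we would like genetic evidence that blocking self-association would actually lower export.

Most people would try L95D, watch export collapse and approve the screen. But L95D also loses nuclear localization, so it silences even reporters that tolerate poor multimerization.

Use L95D with a C-terminal SV40 nuclear localization signal, or E109K, which is milder and localizes normally. Compare against wild type on your reporter and on short and long controls. The fusion rescues incompletely, so proceed only if your reporter's deficit clearly exceeds the short control's. Dependence tends to grow with length, and yours may be too short. If you lengthen it, test that version afresh.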